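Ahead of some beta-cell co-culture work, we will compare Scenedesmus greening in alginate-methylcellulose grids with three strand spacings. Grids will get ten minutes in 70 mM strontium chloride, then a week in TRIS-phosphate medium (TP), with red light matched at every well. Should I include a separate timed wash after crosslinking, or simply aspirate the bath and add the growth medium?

Uneven illumination would be most people's concern in a greening comparison, but you have matched it across wells.

The step you ask about takes cells directly from a treatment solution into culture, where an unfamiliar medium can bring delayed losses. Scenedesmus prints can die over several days when the liquid following strontium is RPMI-based. The cause is unexplained, but five minutes in TP first protects them, as a momentary rinse largely fails to do.

Your grids, however, go into TP and remain there. They meet their own medium immediately, so a separate soak would only precede TP with more TP. Simply aspirate the strontium, cover the grids with growth medium and start the incubation.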